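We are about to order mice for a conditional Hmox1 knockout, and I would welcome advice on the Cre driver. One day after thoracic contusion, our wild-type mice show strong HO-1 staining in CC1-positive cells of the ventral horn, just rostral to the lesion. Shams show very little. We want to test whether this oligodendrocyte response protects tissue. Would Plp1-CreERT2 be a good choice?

Identify those cells before ordering. Grey matter neurons near a contusion can acquire CC1 labelling within 24 hours, even though CC1 works in shams and injured white matter. An oligodendrocyte driver could therefore leave your signal untouched. Evidence for this labelling is limited, so check spare sections for CC1, HO-1, SOX10 and NeuN. Require nuclear SOX10 with CC1 to call an oligodendrocyte, since injured neurons can lose NeuN. Score each cell type per mouse. Choose Plp1-CreERT2 if induction persists in confirmed oligodendrocytes, and consider a neuronal driver if it lies in neurons.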